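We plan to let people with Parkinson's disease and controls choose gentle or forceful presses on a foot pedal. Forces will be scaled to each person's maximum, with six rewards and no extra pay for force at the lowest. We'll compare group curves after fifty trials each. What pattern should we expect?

Weakness is the obvious worry, but your scaling allows for it. I'd look instead at the averaging, because a component that doesn't respond to the manipulation makes a response elsewhere harder to see. The body's own store of carbon monoxide probably hides the little that a slow-release drug adds to an organ in this way.

Your unresponsive background would be people who press forcefully every time. Should patients include more, their curve will start higher and rise less, suggesting willingness while disguising any high-reward deficit in the others.

On grip tasks in depression and schizophrenia, such responders can be about three times as common as among controls. Results differ between labs, and I can only suspect it in your patients. Check each person's choices, count the always-hard responders in both groups, and report contrasts at every reward with and without them. Do this even if you use a mixed model.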